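Does adding more of a molecule put more where it counts? The protein Hsc70 dampens a gene regulator in the nucleus. Overproduce it in cells missing its nuclear carrier, however, and it accumulates mainly outside. The regulator's light-emitting reporter even brightens, possibly because Hsc70 stabilises the reporter enzyme.

Calcium dyes can disappoint for a related reason. Locust neurons in culture quickly eject several of them or pack them into internal compartments, leaving little in the cell fluid being studied. The routes differ, but both experiments confuse supplying something with positioning it.

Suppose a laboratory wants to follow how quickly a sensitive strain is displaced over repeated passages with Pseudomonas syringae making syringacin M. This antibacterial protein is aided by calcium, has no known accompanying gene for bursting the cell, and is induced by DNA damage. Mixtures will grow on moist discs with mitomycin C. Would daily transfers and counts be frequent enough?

The timetable assumes that protein made is protein delivered. Like Hsc70 outside the nucleus, syringacin M inside its producer is a barrier away from its target. Weeks of counts could wrongly suggest that it displaces nobody.

Switching on its gene is not sufficient, probably because release is the bottleneck. Drying an established mixture frees it, and suppression appears as survivors regrow. Plan on two-day rounds: 16 hours of growth at 28°C, 4 hours at about 33% humidity, then 28 hours, unrinsed, on fresh calcium-supplemented plates. Pilot the repeated cycling, carry a deletion-mutant mixture through identical rounds, and count at the end of each regrowth.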